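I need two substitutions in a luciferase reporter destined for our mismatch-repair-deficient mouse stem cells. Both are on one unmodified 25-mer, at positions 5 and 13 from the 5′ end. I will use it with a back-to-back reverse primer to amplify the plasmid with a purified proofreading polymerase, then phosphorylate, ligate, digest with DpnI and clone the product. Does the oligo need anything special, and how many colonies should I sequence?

Your unmodified oligo is fine. Outer changes get lost when an editing oligo anneals to a replicating mammalian chromosome, where an endonuclease apparently trims its 5′ arm. That situation calls for three phosphorothioate linkages just 3′ of the outer change.

Yours is a PCR primer, extended in a tube without that activity, and the polymerase proofreads only from the 3′ end. Both substitutions will be built into the plasmid before it meets a stem cell. Follow your usual protocol, sequence three or four colonies, and check the ligation junction as well as both changes.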